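A hydroponic grower naturally assumes that nutrients leaving the water have entered the crop. For manganese, much goes elsewhere, possibly into precipitates, so depletion exaggerates uptake. Analysing the plant tissues themselves gives the amount that was really absorbed.

A microbiologist similarly treats Congo red removed from a culture as dye bound to bacterial polysaccharide, although gentamicin, added to maintain plasmids, can also bring it out of solution. Each measurement has an uncounted second route to the same number.

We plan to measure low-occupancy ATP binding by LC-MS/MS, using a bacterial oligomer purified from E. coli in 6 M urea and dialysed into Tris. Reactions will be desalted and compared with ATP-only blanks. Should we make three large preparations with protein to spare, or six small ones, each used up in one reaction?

All retained material is being attributed to one step, so anything arriving by another route will enlarge the estimate.

- Extracted ATP matches the lost manganese or dye.
- New binding matches crop uptake or polysaccharide staining.
- Previously carried ATP matches the other losses, and could mimic binding.

Gentamicin can simply be omitted, but ATP and ADP, probably host-derived, can persist through urea and dialysis. With evidence only of traces in one protein, the amount must be measured for each batch.

Choose the large preparations. Process part of each without ATP, alongside buffer alone, because ATP-only blanks miss this background. Calculate blank-corrected nucleotide per recovered monomer, then subtract each batch's no-ATP value from its value with ATP.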